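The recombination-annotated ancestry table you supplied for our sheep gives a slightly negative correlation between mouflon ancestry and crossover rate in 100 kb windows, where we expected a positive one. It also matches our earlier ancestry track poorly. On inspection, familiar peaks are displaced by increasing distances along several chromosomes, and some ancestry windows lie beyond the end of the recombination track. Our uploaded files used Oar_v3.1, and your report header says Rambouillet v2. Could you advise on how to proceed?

It looks as though we combined your Oar_v3.1 coordinates with a Rambouillet v2 recombination track, which would explain the growing offsets and overhanging windows. I'm sorry. Please set aside that table and its correlation.

1. We should confirm each input's assembly against its chromosome lengths.
2. We should then rebuild on Oar_v3.1 with a matching map, or lift the map markers over, drop ambiguous ones and recalculate rates. If ancestry inference used the mismatched map, it needs rerunning too.
3. Before you use the replacement, check that familiar peaks realign and no windows exceed chromosome ends.
4. Recalculate the correlation at 100 kb and 1 Mb, with block bootstrap intervals. It may still not be positive.

Please send your earlier track and a few known peak positions for that check.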